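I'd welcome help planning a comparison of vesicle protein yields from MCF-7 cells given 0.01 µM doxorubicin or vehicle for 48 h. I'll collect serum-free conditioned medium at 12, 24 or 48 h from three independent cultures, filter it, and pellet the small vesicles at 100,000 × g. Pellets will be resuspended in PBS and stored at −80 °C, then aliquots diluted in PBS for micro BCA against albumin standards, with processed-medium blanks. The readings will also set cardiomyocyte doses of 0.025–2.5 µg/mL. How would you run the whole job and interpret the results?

Let's ask what separates our two pellets besides vesicle output. Doxorubicin may slow growth, so equal seeding won't guarantee equal cell numbers. A 30% deficit would hide a roughly 40% rise in output per cell. That is plausible, but counting cells at harvest lets us report both quantities.

Could the drug itself affect the assay or the cardiomyocytes? We start at only about 5 ng/mL, and washing and pelleting remove nearly all the free drug, so meaningful BCA colour is implausible. Vesicle-associated drug should also be slight, though it remains part of what we dose.

Then we compare vesicles with albumin. Protein composition, lipids and membrane enclosure can shift the response, but the hot alkaline reagent favours access, PBS is compatible, and both arms contain similar material. We expect a modest, largely shared bias, small beside a hundredfold dose range.

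So we can run the plan as it stands. After treatment, we wash both arms thoroughly and condition equal volumes, using separate flasks for each time point and recording cell counts and viability. We clear cells and debris, filter, pellet and wash identically, taking the medium blanks through every step. We resuspend in equal small volumes and freeze single-use aliquots. For micro BCA, we prepare albumin in PBS and read two sample dilutions within roughly 2–40 µg/mL, watching whether the 12 h samples clear the blank.

We subtract the blank, multiply by dilution and resuspension volume, and report albumin-equivalent micrograms per flask and per million viable cells, with treated-to-vehicle ratios at each time. A higher value means more recovered vesicle-fraction protein, while a claim of more vesicles needs particle counts. The same readings can set the 0.025–2.5 µg/mL doses, with matched PBS volumes, so the cardiomyocytes compare potency per microgram independently of yield.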